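Separating a complex from its surroundings can cost it its most weakly held parts.

After treatment with the cross-linker DSSO, a protein assembly that is intact in solution can split on a native gel. The chemistry possibly loosens an interface that then yields during electrophoresis, and a sound batch is rejected.

Antibody fragments can similarly be missing from electron micrographs of an influenza vaccine antigen. Those that bind weakly possibly fall off during purification, so a site boosted by vaccination is overlooked. Both methods report only what survives them.

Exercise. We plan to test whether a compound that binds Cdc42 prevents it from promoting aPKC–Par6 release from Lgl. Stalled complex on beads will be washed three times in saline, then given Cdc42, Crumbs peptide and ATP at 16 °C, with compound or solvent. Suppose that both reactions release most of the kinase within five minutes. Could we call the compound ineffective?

Solution. This assay also begins with a separation, in which a lightly held passenger could be left behind. The washes match the gel and the purification, and the passenger is probably ADP. Unlike a missing antibody, its absence changes the next reaction. ATP alone rapidly dissociates washed complexes, apparently bypassing the ADP departure that the regulators assist. Even a perfect Cdc42 blocker could look useless, so we could not reject the compound.

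Make release depend on the regulators again by preloading the beads with 10 µM ADP in buffer containing 10 mM MgCl2. Work at 16 °C, add regulators just before 100 µM ATP, and sample over 15 minutes. Confirm that ATP alone releases little and that regulators with solvent restore release. An effective blocker should then slow it.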